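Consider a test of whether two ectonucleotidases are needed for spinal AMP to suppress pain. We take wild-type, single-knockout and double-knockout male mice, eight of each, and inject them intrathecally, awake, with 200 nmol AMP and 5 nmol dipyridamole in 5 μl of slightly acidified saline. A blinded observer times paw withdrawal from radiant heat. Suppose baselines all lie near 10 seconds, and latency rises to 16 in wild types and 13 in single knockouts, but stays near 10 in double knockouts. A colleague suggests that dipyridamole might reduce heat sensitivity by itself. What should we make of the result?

Let's put the three changes on the board: six seconds in wild types, three in single knockouts and none in double knockouts. Every mouse received the same dipyridamole, acidified saline and handling.

Our colleague's idea has a reasonable basis, since dipyridamole blocks nucleoside uptake and could let endogenous adenosine accumulate at A1 receptors. But if the drug dulled heat sensitivity independently of these enzymes, we would see it in the double knockouts. They stay at 10 seconds, with plenty of room to rise. The same observation argues against an effect of the vehicle or the injection.

A narrower version survives: dipyridamole might act through endogenous adenosine that these same enzymes make. To change our reading, that source would have to explain most of the six seconds, with the injected AMP doing little. Yet 200 nmol in 5 μl is 40 mM, and dilution into roughly 40 μl of cerebrospinal fluid still leaves millimolar levels. Resting extracellular nucleotides are around micromolar or lower. Even allowing for limited tissue penetration, the injected AMP should be the dominant substrate, and this alternative would require the enzymes anyway.

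We might also ask whether double knockouts simply cannot respond to adenosine. That would take a nearly complete loss of downstream signaling, whereas these deletions remove the step that makes adenosine. An intrathecal A1 agonist could confirm responsiveness, but nothing here points to such a defect.

So we can take the result at face value. Under these conditions, both enzymes contribute to AMP's suppression of heat nociception, losing one leaves about half the effect, and losing both abolishes it, most likely by preventing conversion to adenosine. Dipyridamole probably helps that adenosine persist. A dipyridamole-only wild-type group would quantify any small contribution of its own, but is unlikely to change the conclusion.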